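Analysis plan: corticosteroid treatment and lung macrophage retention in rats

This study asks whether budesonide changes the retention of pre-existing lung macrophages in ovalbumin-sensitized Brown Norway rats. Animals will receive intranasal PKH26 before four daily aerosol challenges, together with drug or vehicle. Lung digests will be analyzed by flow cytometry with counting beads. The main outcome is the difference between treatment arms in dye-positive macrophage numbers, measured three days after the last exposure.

Sampling. Label specificity will be judged primarily in ovalbumin-exposed animals during the challenge period. In allergic mice, dendritic cells can acquire dye transiently while monocytes and granulocytes remain negative. Baseline, saline and terminal samples could therefore give false reassurance, and misclassified dendritic cells would inflate apparent retention.

Satellite groups of three or four labeled rats per treatment arm, with labeled saline controls, will be collected about 24 hours after the first challenge and again at the last. An undyed, challenged rat will define autofluorescence on each occasion. These times will be moved if pilot counts place the greatest macrophage turnover elsewhere.

Gating. All harvests will use an identical panel resolving alveolar macrophages, interstitial macrophages, dendritic cells, monocytes, eosinophils and neutrophils. Dendritic cells will be separated by low CD68, with supporting markers validated for rat lung. Gates will be fixed with the PKH26 channel hidden.

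Quantities. For every population we will report the absolute labeled count and the labeled fraction, defined as PKH26-positive cells divided by all cells in that gate. Both are required because challenge or treatment may alter population size.

Baseline. An early harvest will establish efficiency in each macrophage compartment. Incomplete labeling and signal in the interstitial gate will not count as technical failures, although that gate will be examined for alveolar contamination. Relative to baseline, rising numbers with a stable fraction will suggest proliferation, subject to Ki67 staining. Falling fractions will be reported as compatible with recruitment or dye dilution.

Decision rule. Specificity passes if non-macrophage populations stay near control values during challenge. If dendritic cells become positive, the treatment comparison will be repeated under stricter exclusion, and dye alone will not establish residency.

Limitations. The rationale comes from a single mouse model, with engulfment inferred. The satellite groups will assess whether it applies to rats, and one negative time point will be considered inconclusive.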